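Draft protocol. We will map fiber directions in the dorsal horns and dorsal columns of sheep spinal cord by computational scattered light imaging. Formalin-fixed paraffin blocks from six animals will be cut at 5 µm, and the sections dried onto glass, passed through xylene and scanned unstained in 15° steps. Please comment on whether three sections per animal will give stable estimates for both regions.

Comments. The replicate count assumes a usable signal, yet the material filling the tissue changes just before an optical measurement. Light scatters where refractive index changes, so a structure's visibility depends on its surroundings too.

Here xylene removes the paraffin, which probably adds contrast around fibers. If cord behaves like brain, the white columns will remain measurable while the gray horns turn to noise. You could mistake that for biological variation and cut ever more sections.

Brain sections still in paraffin scatter strongly and give orientations in both white and gray matter. Dewaxing loses the gray matter, and staining brings back only part. The evidence is slim, and for cord this is a suspicion, so check before fixing the number.

1. Dry adjacent sections below the wax's melting point, and clean the bare glass.
2. Scan them in paraffin, with exposure set on the waxed section and held across angles.
3. Look in the horns for intensity peaks about 180° apart, and orientations that recur between sections.
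4. Dewax one section and rescan it. If the suspicion holds, the horns should lose their paired peaks.
5. Unless dewaxing proves harmless, scan everything in wax, and choose the replicate number from the variation among those scans.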